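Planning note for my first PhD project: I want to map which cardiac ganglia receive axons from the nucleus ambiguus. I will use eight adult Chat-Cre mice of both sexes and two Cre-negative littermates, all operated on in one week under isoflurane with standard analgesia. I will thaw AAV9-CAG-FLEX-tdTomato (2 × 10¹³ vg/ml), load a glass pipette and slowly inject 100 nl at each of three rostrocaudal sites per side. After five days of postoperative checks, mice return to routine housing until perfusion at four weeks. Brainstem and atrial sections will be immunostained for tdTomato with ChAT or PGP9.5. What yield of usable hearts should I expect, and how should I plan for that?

I will deliver 600 nl per mouse, or 1.2 × 10¹⁰ vector genomes, around a very narrow nucleus. Some injections will miss, but with six sites I expect partial labelling more often than none. Spread to the cholinergic dorsal motor nucleus of the vagus would confound the map, but my brainstem sections will reveal that, and the Cre-negative mice cover leaky expression. Four weeks should be enough for tdTomato to reach the atria.

Most of the ambiguus neurons I transduce, however, will supply the oesophagus, pharynx and larynx. They will receive many genome copies and express tdTomato from a strong promoter for weeks, which can injure neurons. Since I am injecting both sides, there would be no intact side to preserve swallowing and airway protection. Expression climbs through the second and third weeks, so weight loss or aspiration could begin well after my five days of checks have ended. Injury to the cardiac neurons could also strip axons from the survivors, making innervated ganglia look empty.

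I do not know the toxic threshold for this preparation, but operating on everyone in one week commits all eight mice before I could find out. Unilateral injection would be safer, though each heart would then show only one side's input. Tenfold dilution keeps the bilateral map, and immunostaining should compensate for dimmer axons, although fewer neurons may be labelled.

From targeting and surgical losses alone I would guess five or six usable hearts, but delayed toxicity could leave few or none, so I cannot budget on that figure. I will first inject two Cre-positive mice at about 2 × 10¹² vg/ml, holding the rest until four-week histology shows healthy neurons and labelled atrial terminals. I will also check weight and breathing daily through to perfusion in every animal, with humane endpoints agreed beforehand.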